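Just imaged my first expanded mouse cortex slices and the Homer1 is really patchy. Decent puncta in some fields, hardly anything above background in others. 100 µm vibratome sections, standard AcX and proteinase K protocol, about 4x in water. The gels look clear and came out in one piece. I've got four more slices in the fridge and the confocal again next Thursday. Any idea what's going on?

My best bet is poor antibody penetration into the 100 µm sections, with your fields sampling different depths. Take a full-depth stack, or image both faces of a gel, to check.

1. Bright surfaces with a dim middle indicate penetration. Use 0.3% Triton, three days of primary at 4°C and overnight secondary, with agitation.
2. Patches unrelated to depth suggest uneven staining or anchoring. Keep slices floating freely and use fresh AcX, 0.1 mg/ml overnight.
3. Fading away from the coverslip suggests optics, so use water immersion and seat the gel flat.

Start two slices now, keeping two in reserve, and check them on any fluorescence microscope before gelling by Tuesday. Avoid Alexa 647, which polymerisation largely destroys. If the middle stays dim, image a consistent depth near the surface and cut 40 to 50 µm sections next time.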